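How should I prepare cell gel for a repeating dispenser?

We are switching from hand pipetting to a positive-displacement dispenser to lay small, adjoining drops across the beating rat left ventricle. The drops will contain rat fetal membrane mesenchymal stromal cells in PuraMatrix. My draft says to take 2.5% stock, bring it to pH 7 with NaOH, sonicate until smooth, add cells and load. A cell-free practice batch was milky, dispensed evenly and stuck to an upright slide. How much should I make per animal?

The milky appearance after NaOH and sonication is the warning sign. You have made peptide aggregates and broken them into fragments. That material can stick to a slide yet almost entirely disappear from a beating heart within an hour, probably because the peptide must finish assembling in place to hold together. A different dispenser won't address that. Nor should you simply skip the sonication, because the clumped preparation increases cell death within minutes.

Leave out the NaOH. With cells in Hanks' balanced salt solution (HBSS), the mixture will be at pH 4–5, and your cell type tolerates that for an hour. Make 80 µL per heart, scaling everything up to cover the dispenser's dead volume.

1. Sonicate the untouched acidic stock to thin it.
2. Choose 0.8–1.0% final peptide. Weaker gels hold badly, and 1.2% or more costs viability.
3. Multiply final volume by target concentration and divide by stock concentration. Here, 80 × 0.8 ÷ 2.5 gives about 26 µL.
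4. Add 14 µL of 29% sucrose. This gives 40 µL at roughly 10% sucrose without starting gelation.
5. Suspend a million cells in another 40 µL of HBSS.
6. When the heart is exposed, gently mix the two, load and dispense slowly. The salt starts gelation, but the mixture stays pipettable for at least twenty minutes.

The evidence on neutralization is limited, and your dispenser needs its own check. Pass several concentrations through it and compare dead-cell staining with saline controls at 10 and 60 minutes. Stand a slide carrying 20 µL upright for five minutes and discard any formulation that runs. Accept a formulation only after you find labeled cells still on the heart an hour after closing the chest.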